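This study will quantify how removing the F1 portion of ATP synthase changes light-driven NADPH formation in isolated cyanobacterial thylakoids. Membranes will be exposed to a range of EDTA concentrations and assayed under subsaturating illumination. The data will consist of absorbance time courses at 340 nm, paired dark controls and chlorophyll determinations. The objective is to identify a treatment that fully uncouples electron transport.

The primary outcome will be the dark-corrected rate after phycobilisome reconstitution. Rates from stripping alone confound two opposing effects, because EDTA releases both F1 and the light-harvesting antennae. Their balance can produce a flat dose response well below the true uncoupled rate. Normalizing to chlorophyll cannot correct this, as phycobilisomes contain none.

Each preparation, including the zero-EDTA control, will therefore be incubated with purified phycobilisomes for 20 minutes at room temperature without light, then pelleted. The starting mixture will contain 5 µg chlorophyll, about 18 µg phycocyanin and about 9 µg allophycocyanin per milliliter. Antenna loading will be raised until it no longer improves activity.

A treatment will count as fully uncoupling when its outcome approaches that of reconstituted control membranes with 2 mM ADP plus 5 µM FCCP. Immunoblots will track F1 removal and phycobiliprotein recovery.

We anticipate around twice the coupled rate, versus about a third extra without reconstitution. Those expectations may not transfer between strains or light levels, so our own FCCP benchmark will govern the conclusion.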